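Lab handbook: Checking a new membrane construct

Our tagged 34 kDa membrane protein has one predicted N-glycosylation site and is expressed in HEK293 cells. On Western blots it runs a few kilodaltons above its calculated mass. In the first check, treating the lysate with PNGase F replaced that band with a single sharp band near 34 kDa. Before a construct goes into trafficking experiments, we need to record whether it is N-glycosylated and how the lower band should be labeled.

The detail that matters is that PNGase F produced the lower band. This enzyme removes the entire N-glycan, including the innermost sugar, so the ordinary reading is correct: the construct is N-glycosylated and the lower band is its de-N-glycosylated product.

More care is needed when a band comes from Endo H digestion or unknown trimming in the cell. Endo H leaves one GlcNAc, which can hold a protein of this size visibly above its PNGase F product despite weighing just 0.2 kDa. In those cases, adjacent lanes of the two digests test whether the gel separates one sugar from none. Here the cleavage leaves no stub, so confirm the result by the routine procedure.

1. Denature the lysate in 1% SDS. Work at room temperature if boiling aggregates the protein, since aggregates enter the gel poorly.
2. Add reaction buffer and excess nonionic detergent as the supplier directs, because SDS otherwise inhibits PNGase F.
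3. Divide the sample in two, adding enzyme to one half and buffer to the other. Incubate them together so that the mock sample reveals any degradation caused by handling.
4. Digest to completion, because a partial reaction leaves two bands and complicates the record.
5. Run similar, modest amounts in neighboring lanes and blot for the tag. Thin bands make the positions easy to compare.
6. Confirm that the band drops only when enzyme is present. That dependence establishes that an N-glycan was attached. The apparent shift need not match the glycan's mass exactly, since shape, charge and SDS binding also affect migration.
7. Record the construct as N-glycosylated, label the lower band "de-N-glycosylated with PNGase F", and proceed to the trafficking work.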